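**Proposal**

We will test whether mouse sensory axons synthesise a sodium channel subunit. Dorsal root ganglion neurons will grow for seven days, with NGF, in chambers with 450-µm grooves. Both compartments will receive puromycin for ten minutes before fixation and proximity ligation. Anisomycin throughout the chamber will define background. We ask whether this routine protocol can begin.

**Review**

The design assigns a site of manufacture after the product has had time to travel. Wherever a durable label accumulates, it exaggerates what happened there. Animal imagers meet this when dying cells shed a radioactive tracer that lodges in bone and is counted as arriving cells.

Here, tagged subunit from cell bodies would need only 0.75 µm/s to cross the grooves. Any that did would inflate apparent axonal synthesis, and would vanish with anisomycin just as local product does.

I would revise first. In cortical cultures, labelling just the cell bodies can generate axonal puncta across 750 µm in 15 minutes, by an unknown route. Sensory neurons may differ, but a short pulse offers no guarantee. Restrict puromycin to the axons, and verify that their cell bodies show virtually nothing. Add sister chambers labelled only somatically, whose axons will reveal any outward crossover. Use identical pulses, always keeping the treated side at lower volume, and define background by pretreating axons with anisomycin.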